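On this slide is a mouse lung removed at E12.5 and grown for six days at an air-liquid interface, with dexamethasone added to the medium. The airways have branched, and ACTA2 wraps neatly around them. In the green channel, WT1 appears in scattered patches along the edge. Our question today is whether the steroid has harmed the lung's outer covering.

You cannot tell from this picture. Even without steroid, about a week of such culture can leave WT1, ALDH1A2 and KDR unfaithful, while ACTA2, TAGLN, EMCN and POSTN keep their familiar patterns. No surface, including the upper one, is guaranteed a stainable mesothelium.

The evidence is only qualitative, so check it yourselves. Stain day-six vehicle controls together with uncultured E14.5 lung. If only the uncultured lung has a dependable outline, write "mesothelium not assessable". Do not measure coverage, and do not call those gaps damage.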